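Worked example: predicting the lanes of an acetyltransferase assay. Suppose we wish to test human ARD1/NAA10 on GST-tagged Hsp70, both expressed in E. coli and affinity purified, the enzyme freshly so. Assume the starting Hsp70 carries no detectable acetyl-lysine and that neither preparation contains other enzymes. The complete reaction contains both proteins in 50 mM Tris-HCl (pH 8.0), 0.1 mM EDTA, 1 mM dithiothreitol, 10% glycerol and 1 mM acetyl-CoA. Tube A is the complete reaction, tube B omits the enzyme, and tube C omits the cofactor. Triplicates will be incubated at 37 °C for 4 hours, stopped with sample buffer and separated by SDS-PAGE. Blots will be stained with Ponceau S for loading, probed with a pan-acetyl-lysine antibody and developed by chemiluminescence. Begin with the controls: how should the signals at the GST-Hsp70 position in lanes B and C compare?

My first instinct is that both controls should be blank, since each lacks something the enzymatic reaction needs. But tube B still contains acetyl-CoA, a reactive thioester as well as a cofactor. At pH 8.0 a small fraction of lysine side chains is unprotonated and can attack it directly, and four hours at 37 °C gives them considerable time.

Is that enough to see? Taking a rough rate constant of 0.0001 to 0.001 per molar per second, 1 mM acetyl-CoA for 14,400 seconds modifies about 0.1 to 1% of exposed lysines. GST-Hsp70 has around 70 lysines, including those on the tag. A microgram, about 10 pmol, could therefore carry on the order of a picomole of acetyl-lysine. That is well within reach of chemiluminescence, and the antibody cannot tell how the modification arose.

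Could the other ingredients prevent it? Tris has an amine and dithiothreitol can exchange with thioesters, so both may consume some donor. However, Tris is a hindered, poor nucleophile, and 1 mM dithiothreitol should leave a substantial share of the acetyl-CoA available. Glycerol and EDTA offer no real protection, and the resulting amide survives sample buffer and transfer.

Tube C has enzyme but no added donor. Any acetyl-CoA that copurified with NAA10 would allow at most a single turnover, which is tiny beside the millimolar supply in B. Any acetylation on NAA10 itself would run well below the roughly 96 kDa GST-Hsp70 band, and the substrate starts with no detectable signal.

I therefore expect B to be stronger than C at equal Ponceau loading, with a real acetyl-lysine band in B from chemical acetylation and essentially nothing in C. Only signal in A above B can be credited to NAA10, and comparing A with C alone would mislead. To separate the two routes, I would run a shorter time course with about 50 to 100 µM acetyl-CoA and include a catalytically inactive enzyme.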